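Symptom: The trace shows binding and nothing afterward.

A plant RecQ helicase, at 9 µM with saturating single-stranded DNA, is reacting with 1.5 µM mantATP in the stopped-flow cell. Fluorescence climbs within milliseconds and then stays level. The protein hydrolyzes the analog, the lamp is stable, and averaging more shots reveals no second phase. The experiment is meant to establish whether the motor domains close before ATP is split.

Closure may be hidden, because dimming from released mantADP can cancel a small rise. Measure the diphosphate's on-rate from a concentration series and its off-rate by ADP chase, both with DNA present. Calculate Kd = koff/kon. At 9 µM enzyme, you need about 1 µM for 90% retention. If binding is much weaker, screen other labels, such as deac-aminoATP, by their diphosphate affinities.

A recovered phase will match cleavage if closure is rate-limiting. To establish which comes first, check whether it survives with the corresponding labeled ATPγS while hydrolysis remains negligible.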